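To find mouse tumour lines that take up a cancer-treating virus, researchers look for glowing or dying cells. Some lines do neither, yet the virus has entered and made its first protein before stalling. Judging a beginning by its sequel loses everything that stops partway.

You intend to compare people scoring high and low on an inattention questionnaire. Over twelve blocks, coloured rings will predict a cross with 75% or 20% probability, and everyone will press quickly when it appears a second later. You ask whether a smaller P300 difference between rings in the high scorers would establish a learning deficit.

You may be measuring a sequel as well. Learning the colours is like viral entry, while preparing for the cross is like the later steps that produce the glow. Someone who learns but often drifts off would get a low score, and you would diagnose a deficit that isn't there.

The enhanced P300 probably marks the occasions when knowledge is put to work. Some laboratories see this and others don't, so find out in your own sample. Among people who can describe the rule, compare rings on trials matched within person for response time, at 5, 10 and 15 ms. Then compare the fastest and slowest thirds for the 75% ring. If only the latter reproduces your original effect, write about reduced cue use, and test learning with unhurried forced choices.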